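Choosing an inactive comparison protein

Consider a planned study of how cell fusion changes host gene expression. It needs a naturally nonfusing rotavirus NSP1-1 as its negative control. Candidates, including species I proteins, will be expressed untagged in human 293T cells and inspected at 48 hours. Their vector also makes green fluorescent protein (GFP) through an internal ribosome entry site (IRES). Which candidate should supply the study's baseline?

Most people would choose one giving green, unfused cells. That risks putting an active protein in the baseline. Two species I NSP1-1 proteins look just like this in 293T cells at about 48 hours, yet fuse them weakly at 18 hours when expressed alone, for reasons still unresolved.

First compare each apparent negative with its untagged gene alone, using the same backbone and equal DNA, at 18 and 48 hours. Include empty-vector, known-fusogen and GFP wells. Reject as a negative control any candidate that fuses in either format at either time.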